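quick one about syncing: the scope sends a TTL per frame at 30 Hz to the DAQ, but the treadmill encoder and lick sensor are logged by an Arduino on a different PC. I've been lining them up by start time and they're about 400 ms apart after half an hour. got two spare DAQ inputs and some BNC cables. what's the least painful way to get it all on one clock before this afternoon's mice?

Have the Arduino send sync pulses to a spare DAQ input, so everything maps onto the DAQ clock. Your 400 ms is consistent with ordinary clock drift.

Connect a digital pin to the BNC center and Arduino ground to the shield, checking that the input accepts the voltage. Send 50 ms pulses at random intervals of 0.5 to 1.5 seconds, which makes matching unambiguous. Log each onset with the same millis() clock as your behavior, and avoid delay(). Afterward, match the pulses and interpolate Arduino times into DAQ time.

If you can't edit the sketch, split the lick sensor's digital output into the DAQ and use licks as shared events, tapping the spout at the start and end.

Run a five-minute test first, checking that pulse counts match and frame TTLs equal saved frames.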